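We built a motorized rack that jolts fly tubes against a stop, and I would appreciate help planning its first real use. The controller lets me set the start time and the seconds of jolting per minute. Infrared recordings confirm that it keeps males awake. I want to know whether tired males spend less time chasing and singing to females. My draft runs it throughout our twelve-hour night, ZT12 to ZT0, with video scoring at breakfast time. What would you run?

I would change the hours before anything else. Males can be kept awake mechanically for that entire night and still court almost normally in the morning. Expect a decline if you delay the twelve hours to ZT16-ZT4, and a steep one if you extend to sixteen. That guidance has a slim evidence base, so check it on your rack with these groups:

- Jolt the first from ZT12 to ZT4 for 15 seconds in every minute.
- Jolt the second from ZT20 to ZT4 for 30 seconds in every minute.
- Leave the third in identical tubes, isolated from the motor.

Keep the force and strike rate constant during bursts. Halving the window while doubling the active fraction then delivers the same number of impacts, with the last arriving at the same time. This matters because knocks alone might discourage courtship.

Half an hour after stopping, record about 24 males per group for ten minutes. If the first group courts far less than the second, extended wakefulness is the likely cause. If both do equally badly, physical stress remains possible, so check walking and try gentler impacts. Use your infrared system on parallel flies to confirm rebound sleep.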